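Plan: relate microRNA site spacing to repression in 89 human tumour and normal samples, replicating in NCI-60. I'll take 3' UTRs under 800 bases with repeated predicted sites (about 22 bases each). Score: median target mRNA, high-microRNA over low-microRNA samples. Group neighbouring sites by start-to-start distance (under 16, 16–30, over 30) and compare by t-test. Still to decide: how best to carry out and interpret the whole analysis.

Each site spans about 22 bases, so starts under 16 apart overlap substantially and should compete for occupancy. Starts 16–30 apart give slightly overlapping or adjacent sites, where cooperation is plausible, and those over 30 are separate.

Could these boundaries manufacture a best spacing? That would be a risk if I tuned them to the scores, but they follow site geometry and are fixed beforehand. Broad bins can blur a real peak, but they won't generate a difference where none exists. I'll keep them.

I'll split samples by microRNA abundance alone, log the score, and compare bins with Welch's t-tests, correcting for three comparisons. Using two-site UTRs and one value per gene keeps site number constant and avoids counting genes repeatedly. I'll report group sizes and confidence intervals, then apply identical rules to NCI-60.

Lower scores mean stronger inverse association. If the 16–30 group is lowest in both datasets, that supports stronger repression by closely neighbouring sites, stated as a range of spacings without naming an exact optimum.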